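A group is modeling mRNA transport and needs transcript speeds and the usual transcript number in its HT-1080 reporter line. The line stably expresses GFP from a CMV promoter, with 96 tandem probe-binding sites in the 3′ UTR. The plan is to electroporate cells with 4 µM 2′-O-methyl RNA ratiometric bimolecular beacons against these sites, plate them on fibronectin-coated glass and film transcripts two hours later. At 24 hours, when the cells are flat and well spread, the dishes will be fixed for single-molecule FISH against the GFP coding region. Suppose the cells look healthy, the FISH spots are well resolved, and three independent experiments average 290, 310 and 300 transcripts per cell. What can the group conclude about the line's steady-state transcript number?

The three averages agree closely, so the measurement is reproducible at about 300 transcripts per cell. What needs thought is which cells that number describes, because every dish was electroporated and then carried beacons for a day before fixation.

The counting itself gives me little concern. Well-resolved spots argue against serious undercounting from overlap, and flat cells are easier to image completely. The FISH probes target the coding region, so beacons in the 3′ UTR should not compete with them. CMV-driven expression can vary widely between cells, but that mainly affects the spread, and the means are consistent.

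Electroporation could disturb transcription for a while, although healthy, well-spread cells at 24 hours make severe lingering stress unlikely. Classical antisense cleavage is also unlikely, because 2′-O-methyl RNA duplexes do not support RNase H.

The bound beacons are harder to dismiss. They resist nucleases, bind tightly and can occupy up to 96 sites on each transcript, turning much of the 3′ UTR into duplex. That region helps determine how quickly a message is degraded, and a long UTR can itself promote decay. Coating it could protect the transcript or change its handling in other ways. Since abundance depends on both production and lifetime, even a moderate change in decay could shift the count substantially over 24 hours. The filming at two hours allows much less time for such a change to accumulate.

None of this shows that the count has shifted. However, the cells could look perfectly healthy with twice the usual amount of reporter RNA, and all three experiments would share the same bias. Their agreement cannot settle the matter.

The group can conclude that beacon-loaded cells contain about 300 transcripts at 24 hours, but should not yet enter that as the line's steady-state number. I would run the same FISH on cells that received neither beacons nor electroporation, plated and fixed alongside a treated dish, and use the untreated count in the model. I am confident that this comparison is needed, though unsure how large a difference it will reveal.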